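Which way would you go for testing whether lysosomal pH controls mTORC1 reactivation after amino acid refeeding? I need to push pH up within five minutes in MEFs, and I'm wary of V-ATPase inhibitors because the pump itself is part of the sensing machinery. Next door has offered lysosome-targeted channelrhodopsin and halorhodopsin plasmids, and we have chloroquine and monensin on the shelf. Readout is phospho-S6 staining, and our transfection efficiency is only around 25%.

I'd use the halorhodopsin, ideally NpHR3.0, which can raise lysosomal pH within minutes without inhibitors. Channelrhodopsin conducts protons, but with the V-ATPase active it can acidify lysosomes and still inhibit mTORC1, which would mislead you. Staining is a single-cell readout, so 25% transfection is enough and gives you untransfected controls in every field.

- Add 1 to 5 µM all-trans retinal beforehand, and find the lowest 594 nm power that raises pH within five minutes, using ratiometric dextran. MEFs may differ from HEK293T cells, so confirm that the rise occurs and lasts until fixation.
- Remove amino acids for 50 minutes, then illuminate from five minutes before refeeding until fixation at 15 and 30 minutes.
- Stain for Ser240/244, which is more mTORC1-specific than Ser235/236, and include dark and Torin controls.

Halorhodopsin also shifts chloride and voltage, so cross-check with 10 to 20 mM ammonium chloride. If the rise is too small, use 50 to 100 µM chloroquine, though both bases swell lysosomes. Skip monensin, which also disrupts the Golgi and sodium gradients.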